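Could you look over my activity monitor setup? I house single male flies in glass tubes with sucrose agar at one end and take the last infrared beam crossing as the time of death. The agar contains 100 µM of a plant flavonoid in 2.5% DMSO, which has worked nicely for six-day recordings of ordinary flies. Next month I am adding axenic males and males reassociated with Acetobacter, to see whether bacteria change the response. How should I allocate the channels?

Change the agar before allocating anything. Axenic adults can die within days from 2.5% DMSO that ordinary flies tolerate, and the monitor will log those deaths just as it logs flavonoid deaths. Plain-agar tubes would tell you the run was spoiled without saving it.

Aim for 0.25%. Dividing 100 µM by 0.0025 gives a 40 mM stock, of which you need 25 µL per 10 mL of agar. Make sure it dissolves completely before you sterile-filter it. If it will not, reduce the dose.

Do a six-day practice recording of axenic males on vehicle and plain agar. No safe threshold is established, so this check matters. Check females separately if you add them later.

Then divide the channels among nine groups: plain agar, vehicle and flavonoid for each of your three fly types, with the ordinary flies recorded afresh. The Acetobacter males need both controls too, as reassociated flies can fare worse on vehicle than axenic ones. If vehicle shortens survival anywhere, go lower and repeat. Otherwise, compare flavonoid with vehicle within each type, and then compare those differences.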